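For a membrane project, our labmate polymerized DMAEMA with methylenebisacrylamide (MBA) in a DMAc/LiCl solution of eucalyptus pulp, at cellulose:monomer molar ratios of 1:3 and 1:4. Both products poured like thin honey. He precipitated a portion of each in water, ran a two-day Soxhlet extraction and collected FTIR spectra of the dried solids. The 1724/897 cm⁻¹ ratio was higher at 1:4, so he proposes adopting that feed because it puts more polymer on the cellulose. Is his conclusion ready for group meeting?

These spectra cannot yet support it. With MBA present, a pourable mixture can carry plenty of crosslinked PDMAEMA particles about 30 µm wide. Precipitation wraps them in cellulose, and Soxhlet extraction cannot dissolve a network. They can raise the ratio by an order of magnitude, so the richer feed may simply have made more microgel. Dropping MBA would change the reaction. He needs to take the particles out of the remaining liquid while its cellulose is still dissolved.

1. Check each mixture for cloudiness and view a drop under dark-field illumination. Set some aside unseparated.
2. Bring 10 mL to 50 mL with DMAc containing about 6.6 wt% LiCl. Exclude water carefully, because the separation depends on cellulose staying in solution.
3. Spin for 10 minutes at about 1,450 × g, decant, and save the pellet.
4. Run the supernatant through a 10–16 µm sintered funnel. If particles persist, dilute more and spin longer.
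5. Only now, pour the clear filtrate into about 500 mL of deionized water.
6. Soak the solid for about five days, with fresh water every two days, to remove solvent, salt, monomer and free chains. Treat the pellet and unseparated portion the same way.
7. Vacuum-dry all three to constant mass and take their spectra.
8. Compute R = I(1724)/I(897). Compare the feeds using the soluble fraction's R, and give the microgel masses separately.

The pellet should absorb at 1724, 2769 and 2824 cm⁻¹ but lack the 897 cm⁻¹ band. If cellulose appears there, the soluble fraction may be unrepresentative. Unseparated R shows the bias for each feed, which should not be reused as a correction elsewhere.

Fine gel or trapped chains may survive, so R does not prove attachment. A sensible but untested check is to process cellulose solution blended with separately polymerized DMAEMA and MBA. Mass percentages would also require calibration with known blends.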